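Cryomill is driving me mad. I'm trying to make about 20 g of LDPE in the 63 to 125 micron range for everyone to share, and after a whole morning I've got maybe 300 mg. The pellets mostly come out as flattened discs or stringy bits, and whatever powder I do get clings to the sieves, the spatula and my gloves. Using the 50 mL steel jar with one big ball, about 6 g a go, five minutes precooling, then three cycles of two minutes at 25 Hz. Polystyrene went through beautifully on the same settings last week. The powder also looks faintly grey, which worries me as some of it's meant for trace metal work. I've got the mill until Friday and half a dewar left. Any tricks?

Your LDPE almost certainly isn't cold enough. Polystyrene is already glassy at room temperature, whereas LDPE stays tough down to roughly -120 °C, and discs and strings mean it's deforming. Even with better cooling, 20 g in that cut is unlikely on half a dewar, so I'd order LDPE powder today and sieve that, unless it must come from these pellets.

If it must, get more nitrogen and try one batch this way:

- Drop to 2 g, cut as small as you can. Your flattened discs snip easily.
- Precool the loaded, closed jar for 15 to 20 minutes, or until vigorous boiling stops if you immerse it. Never seal liquid nitrogen inside.
- Run six to eight cycles of one minute at 30 Hz, recooling for two to three minutes between them.
- Let the jar reach room temperature before opening it, to avoid condensation, then sieve and regrind the oversize.

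Weigh that batch's yield to see whether Friday is realistic. If you still get discs, look for a cryogenic rotor mill or a contract grinding service.

The clinging is static. Wet sieve with ethanol, which also wets LDPE far better than water, then dry at 40 °C or below. Rinse the jar and tools through too, as you may have more powder than you think. An ioniser helps with weighing.

The grey is probably steel wear, so expect iron, chromium and possibly nickel. A strong magnet held against a vial of the ethanol slurry may collect dark specks, though some stainless steel won't respond. Soaking in about 1 M hydrochloric acid and rinsing well will remove some, but embedded metal can survive, so keep this batch out of the trace metal work. For that portion, use bought powder or a zirconia jar if your mill allows one cold, sieve through nylon, and digest a subsample to check the background.

Finally, blend each stock before dividing it, so everyone gets the same size distribution.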